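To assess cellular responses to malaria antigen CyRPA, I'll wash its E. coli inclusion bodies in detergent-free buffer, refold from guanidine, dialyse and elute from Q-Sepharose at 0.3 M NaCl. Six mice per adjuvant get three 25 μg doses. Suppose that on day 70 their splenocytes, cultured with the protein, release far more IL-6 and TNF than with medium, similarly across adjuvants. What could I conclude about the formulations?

IL-6 and TNF in a splenocyte supernatant can come from macrophages, dendritic cells and B cells responding directly to bacterial products, with no immune memory involved. Your medium control cannot separate that from recognition of CyRPA.

The likely stimulus here is endotoxin. Inclusion bodies carry outer membrane material, and detergent-free washes remove it poorly. Guanidine does not destroy it, its aggregates stay inside dialysis tubing, and it binds Q-Sepharose and can elute alongside protein at 0.3 M NaCl. Roughly 1 ng/mL is ample to stimulate splenocytes, which at an assumed 10 μg/mL of antigen means only 0.01% contamination by mass. Your preparation could easily exceed that. If vaccination had produced no CyRPA-specific T cells at all, you would still expect abundant IL-6 and TNF, similar across adjuvants.

Endotoxin in the injections could also act as a shared adjuvant and narrow real differences. That is less certain, and it does not make CyRPA itself unsuitable as a vaccine antigen.

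You therefore cannot conclude that the formulations induce cellular immunity, or that they are equivalent. The likeliest reading is innate stimulation by the protein preparation. Measure its endotoxin and test it on splenocytes from naive and adjuvant-only mice, where I expect a similar response. Add Triton X-114 phase separation or another validated removal step before immunising. To compare formulations, restimulate with overlapping synthetic CyRPA peptides or the cleaned protein, and measure IFN-γ and IL-2 by ELISpot or intracellular staining of T cells.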